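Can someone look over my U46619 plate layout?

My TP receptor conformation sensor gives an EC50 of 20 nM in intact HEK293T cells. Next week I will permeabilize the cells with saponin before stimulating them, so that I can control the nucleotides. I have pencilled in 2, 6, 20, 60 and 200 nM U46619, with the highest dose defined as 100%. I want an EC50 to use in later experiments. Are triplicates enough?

Extend the range before you think about replicates. Permeabilization often weakens ligand binding at prostanoid receptors, so budget for an EC50 of 100 to 200 nM, five to ten times your present value. For membranes, budget for 10 to 30 times. Because affinity itself changes, even a sensor without amplification is affected, and keeping the buffer the same won't prevent it.

After a tenfold shift, your top dose would give only half the true maximum. Calling it 100% would make U46619 look more potent than it is.

Use 6, 20, 60, 200 and 600 nM, then 2, 6 and 20 µM, with matched solvent. If you have a spare well, first give it 200 nM and then saturate it. With f as the fraction of maximum reached at 200 nM, EC50 = 200 nM × (1 − f)/f, assuming a Hill slope of one.

The loss isn't seen consistently across labs, so put intact cells on the plate to find out whether you have it. Normalize each preparation only once its raw response has levelled off.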